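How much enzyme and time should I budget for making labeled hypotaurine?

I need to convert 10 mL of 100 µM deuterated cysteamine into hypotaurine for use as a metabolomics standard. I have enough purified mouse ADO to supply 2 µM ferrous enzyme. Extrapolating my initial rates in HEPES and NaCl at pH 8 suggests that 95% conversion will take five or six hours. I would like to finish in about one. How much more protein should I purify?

You may have enough already. Your estimate treats the rate in aqueous buffer as the best ADO can do, but 55% glycerol raises its kcat/KM roughly sevenfold. The likely reason is that cysteamine shifts toward productive binding, with both sulfur and nitrogen on the iron.

Base the budget on v = kcat[E][S]/(KM + [S]), where [E] is ferrous enzyme. Your substrate is far below the millimolar KM, so its half-life is 0.693/((kcat/KM)[E]). Taking about 500 M⁻¹s⁻¹ in 55% glycerol, 2 µM enzyme predicts a half-life near 12 minutes. Reaching 95% takes 4.3 half-lives, or about 50 minutes, provided the enzyme stays active and oxygen keeps up. The effect has little independent confirmation, so run a pilot before committing your label.

1. For each 1 mL pilot, mix 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES (pH 8) and 50 µL of 1 M NaCl. Make up with water, allowing for enzyme and substrate. Percentages are by volume and must include glycerol arriving with the protein.
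2. Prepare 40% and 0% versions with 500 µL and none of the glycerol stock, plus no-enzyme controls for all three.
3. Leave out BSA, sucrose, PEG-200, taurine and glyceraldehyde, which are inhibitory. Try any reductant or chelator separately before relying on it.
4. Mix until uniform, saturate with air at 25 °C and continue gentle aeration. Glycerol slows oxygen delivery, which matters more at 10 mL.
5. Add ADO, start with freshly dissolved cysteamine at 100 µM and compare early rates.
6. Judge by hypotaurine itself, since oxygen use need not equal yield. Dilute before mass spectrometry and make a standard curve for each glycerol level, because it affects ionization.

Scale up the fastest condition at exactly the same glycerol content, recalculating the time from your pilot. Remember that the glycerol will also be in your finished standard unless you remove it.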